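A blood analyser's job is to sort white cells, and some do it by staining for myeloperoxidase. I read that isolation makes neutrophils discharge this enzyme, so some get reported as monocytes. What I take from this is that a procedure can strip away a cell's identifier while leaving the cell in place.

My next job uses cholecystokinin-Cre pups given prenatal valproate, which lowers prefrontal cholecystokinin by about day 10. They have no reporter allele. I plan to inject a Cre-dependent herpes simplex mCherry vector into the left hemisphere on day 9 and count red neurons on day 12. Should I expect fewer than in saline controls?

Again the intervention removes an identifier, so altered cells could be mistaken for absent or unrelated ones. Cholecystokinin is my myeloperoxidase, and "leak" would be my monocyte bin. Putting red, marker-negative neurons there would shrink the apparent effect.

But the virus responds to Cre, and blood cells tell me nothing about that. Limited evidence in neonatal mice says that Cre can remain after the marker's transcript and protein disappear, for reasons still unknown. With this prompt, fast vector, red counts may therefore hold up while more red cells lack cholecystokinin.

I will stain both groups for Cre on day 9, alongside marker protein and, separately, transcript. If Cre totals are stable and the marker-negative fraction rises, affected cells are within reach. On day 12, I will count every red neuron before classifying any.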